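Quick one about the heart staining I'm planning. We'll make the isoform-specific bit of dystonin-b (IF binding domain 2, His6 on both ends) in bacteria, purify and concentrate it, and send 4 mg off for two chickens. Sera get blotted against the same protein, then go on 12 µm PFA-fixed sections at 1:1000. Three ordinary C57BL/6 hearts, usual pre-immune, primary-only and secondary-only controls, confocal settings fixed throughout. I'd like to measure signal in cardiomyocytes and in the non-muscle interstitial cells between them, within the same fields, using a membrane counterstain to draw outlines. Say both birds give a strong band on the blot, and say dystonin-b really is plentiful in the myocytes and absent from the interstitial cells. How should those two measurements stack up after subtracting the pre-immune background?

A chicken immunised with a recombinant fragment makes antibodies to many sites across it, and on a section each population stains only where it finds its target. Some may recognise the His6 tags, and your blot can't separate those from anti-dystonin antibodies because it uses the same tagged protein. For the tags to spoil the comparison, though, both birds would have to largely ignore a whole protein domain in favour of two tiny peptides, or the heart would need plenty of accessible tag-like sequence. The first is unlikely, and ordinary C57BL/6 hearts contain no tagged protein. Any binding to naturally histidine-rich proteins should be minor at 1:1000 beside an abundant target.

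So the cardiomyocytes should be clearly positive, probably with striations and staining at the intercalated discs, while the interstitial cells should sit near zero after subtraction, with either serum. Those thin cells may pick up a little light from neighbouring myocytes, so draw the outlines just inside the membrane. Report the difference per heart, since a ratio with a near-zero denominator will be unstable.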